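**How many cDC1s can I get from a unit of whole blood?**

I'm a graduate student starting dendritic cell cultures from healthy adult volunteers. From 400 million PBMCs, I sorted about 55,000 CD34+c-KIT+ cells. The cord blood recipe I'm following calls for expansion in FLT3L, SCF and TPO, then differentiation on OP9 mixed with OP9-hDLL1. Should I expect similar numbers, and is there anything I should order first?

**Best answer:** Order human bone marrow mesenchymal stromal cells (MSCs). Unmobilized adult progenitors may barely divide during that expansion step, and all-OP9 feeders can disappoint too. Sort, then plate right away at 1,000 cells per well over irradiated MSCs and OP9-hDLL1 (2,250 and 750), adding FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF. Budget for around 100,000 total cells per well by days 14–21, only some of them cDC1-like. That's about tenfold above OP9/OP9-hDLL1, with a better cDC1-like percentage. Experience varies, and serum-free OP9 works for some, so test your feeders side by side.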